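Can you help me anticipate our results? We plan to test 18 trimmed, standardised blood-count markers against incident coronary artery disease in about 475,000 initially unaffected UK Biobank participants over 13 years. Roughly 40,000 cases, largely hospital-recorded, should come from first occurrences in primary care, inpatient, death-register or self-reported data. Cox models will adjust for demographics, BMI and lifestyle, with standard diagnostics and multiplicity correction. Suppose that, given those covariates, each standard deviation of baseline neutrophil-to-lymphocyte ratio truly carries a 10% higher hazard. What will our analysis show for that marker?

Let's start at the tube. EDTA prevents clotting, but time in it also alters white cells, and transport and analyser classification add noise. We would need substantial degradation to lose the signal, which is unlikely with counts generally run within about a day. Our supposed 10% also refers to the baseline ratio, so ordinary measurement noise is already included. Trimming removes extremes and standardising sets the unit, so we read the effect per standard deviation of the retained values.

Next we attach the disease label. Could self-report add false cases? If even 5% of cases were false and unrelated to the marker, we would move from 1.10 to roughly 1.095. Halving the effect would require about half to be false, which is implausible when most are hospital-recorded.

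With roughly 40,000 events, our standard error for the log hazard ratio is about one over the square root of 40,000, or 0.005. The true log ratio is 0.095, around 19 standard errors from zero.

We should therefore see an adjusted hazard ratio close to 1.10 per standard deviation, with a 95% confidence interval of roughly 1.09 to 1.11, comfortably surviving correction for 18 markers.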